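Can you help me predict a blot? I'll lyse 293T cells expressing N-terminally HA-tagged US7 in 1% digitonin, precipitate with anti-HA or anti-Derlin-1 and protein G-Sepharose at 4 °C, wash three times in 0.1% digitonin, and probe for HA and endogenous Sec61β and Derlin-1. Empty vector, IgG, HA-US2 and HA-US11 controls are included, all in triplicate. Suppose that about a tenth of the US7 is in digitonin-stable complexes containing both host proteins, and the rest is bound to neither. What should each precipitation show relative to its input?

Let's start with 100 units of US7, ten in complexes and ninety bound to neither protein. First we need the tag to survive synthesis. US7 enters the ER using a signal peptide, so HA placed ahead of a cleaved signal would be lost. Such constructs normally put HA just after it, and the sequence map will settle that.

Next come lysis and washing. We've stipulated digitonin stability, and cold 0.1% washes retain detergent, so wholesale dissociation is unlikely. Incomplete capture will simply scale recovery down.

At the blot, US7 and Derlin-1 run near the roughly 25 kDa antibody light chain, which could obscure a modest band. The IgG and empty-vector lanes will reveal that, and conformation-specific secondaries or directly labelled primaries avoid it.

So we expect anti-HA to recover a large share of US7, with specific Sec61β and Derlin-1 bands. Their recovery relative to input need not be a tenth, because it depends on how much of each host pool US7 occupies. Anti-Derlin-1 should recover much of the Derlin-1, some Sec61β and at most about 10% of the US7. At 50% capture, for example, we would get 5%, matching a 5% input lane if we load the whole eluate. IgG and empty-vector anti-HA precipitations should lack specific bands, while anti-Derlin-1 from empty-vector cells will still recover Derlin-1 and possibly some Sec61β, but no HA signal.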